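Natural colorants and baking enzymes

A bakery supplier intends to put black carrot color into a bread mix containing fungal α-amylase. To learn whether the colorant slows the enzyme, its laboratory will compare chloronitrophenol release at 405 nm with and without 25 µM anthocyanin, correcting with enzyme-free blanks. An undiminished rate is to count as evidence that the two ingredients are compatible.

The acceptance criterion is the very result that black carrot extract gives with porcine amylase, an enzyme it nevertheless inhibits at 100 µM in a calorimeter. The discrepancy is presumably optical. A fungal enzyme may respond differently, but absorbance alone is too weak a basis for approval.

Give the colorant an hour at assay pH before measuring rates. Agreement between laboratories is incomplete, so examine the actual lot by comparing the slopes of pH-matched chloronitrophenol standards, spanning 0–35 µM, in the presence and absence of 25 µM anthocyanin.

Whether or not these slopes agree, follow an undiminished rate with isothermal titration calorimetry. A single injection brings the enzyme to about 5 nM in about 1 mM substrate at 37 °C, and power is recorded until it regains the baseline. Perform matched runs with no pigment, with colorant and with cyanidin-3-glucoside, using a verified 100 µM for both pigments. If the colorant depresses the initial power and draws out the reaction, record it as inhibitory at that dose and require a baking test before approving the mix.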